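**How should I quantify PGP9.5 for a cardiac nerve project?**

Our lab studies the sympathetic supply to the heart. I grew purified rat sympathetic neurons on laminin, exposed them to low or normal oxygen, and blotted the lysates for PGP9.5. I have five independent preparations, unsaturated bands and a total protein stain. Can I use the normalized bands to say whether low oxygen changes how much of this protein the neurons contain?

**Best answer**

A lysate band arises from all the cells in the sample that express the protein. In ventricular tissue, cardiomyocytes make PGP9.5 (UCHL1) too. Limited mouse evidence suggests that they supply most of it in health and drive its increase after infarction, so heart blots cannot measure innervation.

Your dishes hold purified neurons, with no muscle to contribute, so the ordinary reading is right. Divide each band by total protein, compare the oxygen conditions as pairs across your five preparations, and report the change in neuronal PGP9.5.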